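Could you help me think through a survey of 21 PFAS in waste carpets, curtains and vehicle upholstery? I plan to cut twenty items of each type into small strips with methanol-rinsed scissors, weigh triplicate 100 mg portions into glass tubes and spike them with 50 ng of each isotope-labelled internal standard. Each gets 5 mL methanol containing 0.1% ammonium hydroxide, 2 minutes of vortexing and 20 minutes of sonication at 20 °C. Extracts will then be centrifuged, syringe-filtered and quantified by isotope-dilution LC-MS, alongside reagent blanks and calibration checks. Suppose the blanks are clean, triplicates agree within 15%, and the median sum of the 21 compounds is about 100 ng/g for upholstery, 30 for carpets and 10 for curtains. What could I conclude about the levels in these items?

The main question is whether the extraction releases the PFAS already in the material. Labelled standards added to cut strips sit on accessible surfaces and redissolve readily, whereas native compounds may be held within coatings, fibres or backing. Isotope dilution corrects for filter losses and ion suppression, but not for analyte that never enters the methanol. Clean blanks and tight triplicates would look the same if extraction were consistently incomplete.

A single 20-minute sonication at 20 °C could well leave a substantial fraction behind, and that fraction probably differs between thin curtains, backed carpet and coated upholstery. A roughly threefold difference in recovery could erase the gap between neighbouring categories. Erasing the tenfold gap between upholstery and curtains is much less plausible.

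The target list also limits the conclusion. Many stain-repellent finishes are side-chain fluorinated polymers, which this method does not measure, and these can exceed the extractable target compounds by orders of magnitude.

The medians of 100, 30 and 10 ng/g therefore describe the 21 compounds extractable under these conditions and are lower bounds on content. Upholstery yielded the most, but the results establish neither low total PFAS nor compliance with a limit. Before reporting them as concentrations in the items, re-extract several residues of each type two or three times with fresh solvent and longer sonication, quantifying each extract separately, and adopt conditions at which the yield levels off. Claims about overall PFAS burden would also need total fluorine or precursor analysis.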